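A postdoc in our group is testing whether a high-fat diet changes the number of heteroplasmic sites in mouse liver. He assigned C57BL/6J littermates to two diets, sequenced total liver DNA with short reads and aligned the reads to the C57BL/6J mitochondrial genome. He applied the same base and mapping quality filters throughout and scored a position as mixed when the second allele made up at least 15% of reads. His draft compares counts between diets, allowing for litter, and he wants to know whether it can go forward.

The analysis can go forward as drafted. A single reference becomes a problem when the samples span deeply separated maternal lineages, as they would in a comparison of domesticus and castaneus mitochondria. The more distant lineage then tends to show extra mixed positions that survive ordinary filtering, and each sample must be realigned to its own lineage's sequence before it is scored.

These mice are all C57BL/6J, and so is the reference. Both diet groups already have a matched sequence, and feeding does not change maternal ancestry. There is no reason to select more references or map reciprocally.

He should finish the planned comparison, keeping litter in the model and reporting mitochondrial depth for each group. The write-up should say that a 15% cutoff leaves rarer variants unmeasured, and that nuclear copies of mitochondrial DNA or contamination can account for some calls, as in any such experiment. If the diets differ, unequal distance from the reference will not be the explanation.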